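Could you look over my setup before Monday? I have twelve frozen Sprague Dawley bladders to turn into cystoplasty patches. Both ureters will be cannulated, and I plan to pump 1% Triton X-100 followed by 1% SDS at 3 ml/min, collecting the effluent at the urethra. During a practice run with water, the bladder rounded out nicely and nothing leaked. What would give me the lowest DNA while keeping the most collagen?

Snip the apex off every bladder so that detergent crosses the lumen and runs straight out. Repeat your water run, clearing or enlarging the hole until the organ no longer rounds out.

That filling works against both your goals. It tends to leave two to three times as much DNA, while thinning the wall and costing about half the collagen and most of the glycosaminoglycan. Open drainage keeps the matrix close to native.

The evidence is modest, so verify DNA, nuclear staining, matrix content and thickness against untreated tissue before committing all twelve.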